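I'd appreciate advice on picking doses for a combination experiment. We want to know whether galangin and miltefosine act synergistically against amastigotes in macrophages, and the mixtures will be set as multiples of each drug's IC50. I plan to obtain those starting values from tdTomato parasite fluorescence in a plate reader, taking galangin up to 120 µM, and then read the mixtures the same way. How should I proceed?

Anchor the design on amastigote counts. Galangin lifts red-channel background at tens of micromolar, so fluorescence won't deliver the IC50 your mixtures depend on, however well miltefosine behaves. Don't expect washing or blanking to solve this.

For each single-drug dose and untreated control, examine 200–500 Diff-Quik-stained macrophages. Compute an index of percent infected × amastigotes per infected cell, then fit 100 × (1 − treated index/control index) by nonlinear regression. Set your mixtures from those IC50s, and count the mixtures too, unless you have shown their doses to be free of interference.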